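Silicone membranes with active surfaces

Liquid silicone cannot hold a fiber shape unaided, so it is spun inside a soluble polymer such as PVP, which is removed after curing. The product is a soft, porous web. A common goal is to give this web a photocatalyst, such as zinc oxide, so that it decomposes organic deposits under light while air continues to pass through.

Success depends chiefly on when the oxide is introduced. Blending it into the soluble shell saves a step, but the web can become a practically airtight film on washing. Early micrographs give no warning because the shell supports the core, and a residue of only about 1 wt% oxide is no guarantee of open pores.

The safer sequence completes the fibers first. They are collected without particles on mesh at 100 °C, cured at that temperature for 24 hours, and rinsed three times with ethanol. The supported web is then immersed in 0.1–0.35 mg/mL ZnO in isopropanol. The oxide supplied should be 4–14% of the web's mass, and that amount divided by concentration gives the volume. Two hours of 365 nm irradiation at 5 mW/cm² grafts the particles. After a final rinse and drying, permeability is measured before activity, since films can also be active.

The mechanism of fusion is unproven. With other oxides or curable cores, it is a risk to check on washed samples. The concern does not extend to polymers that harden simply by drying.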